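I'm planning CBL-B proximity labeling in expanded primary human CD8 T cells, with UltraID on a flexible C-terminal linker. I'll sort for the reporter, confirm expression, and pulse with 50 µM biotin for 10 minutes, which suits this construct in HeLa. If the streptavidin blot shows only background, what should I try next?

Best answer: You would be judging new cells by a test tuned on others, and a smaller response can then pass for none. Antibody staining that detects LRRK2 in human immune cells can make normal mouse cells resemble knockouts, probably because they contain less of it.

HeLa is your easy case. Expanded T cells can stay blank after that pulse, so you risk rebuilding a sound construct.

Change the labeling first. Try 500 µM biotin for 16 hours, or about 2 hours if you need time resolution. Leave the cells in normal biotin-containing medium, as starving them of it reportedly causes stress. Compare against no-added-biotin and GFP-UltraID samples, check viability, and then reduce dose and time as far as a clear, bait-specific pattern allows.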